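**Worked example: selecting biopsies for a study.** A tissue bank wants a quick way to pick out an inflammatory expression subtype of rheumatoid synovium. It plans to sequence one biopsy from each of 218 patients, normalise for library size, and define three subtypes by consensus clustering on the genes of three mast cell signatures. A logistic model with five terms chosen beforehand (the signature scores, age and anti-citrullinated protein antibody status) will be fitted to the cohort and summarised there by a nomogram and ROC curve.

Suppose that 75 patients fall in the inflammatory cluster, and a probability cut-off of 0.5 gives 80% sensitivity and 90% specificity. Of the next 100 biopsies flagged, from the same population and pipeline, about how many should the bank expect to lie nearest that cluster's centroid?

What I need here is the positive predictive value. Of 75 inflammatory biopsies, 80% sensitivity flags 60. Of the other 143, 90% specificity leaves about 14 wrongly flagged. That gives 60 out of roughly 74, or 81%, and the same population and pipeline should preserve the prevalence behind it.

My first concern is that the model is evaluated on the patients used to fit it. But there are only five prespecified terms and 75 events, or 15 per term, with a conventional cut-off. I would roughly expect optimism of one or two percentage points in sensitivity and specificity. At 78% and 89%, the predictive value is still about 79%. To drag it down to 70%, specificity would have to fall to about 82%, far more than I would expect from this small model.

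I also notice that the signature scores come from the genes that defined the clusters. That would undermine a claim that the model independently validates a biological subtype. Here, though, the bank is asking it to reproduce an expression-based assignment, and the same relationship between scores and clusters will hold in new biopsies. Consensus membership and nearest-centroid assignment may differ for a few borderline samples, but should largely agree when the genes, scaling and distance measure are kept fixed.

I would tell the bank to expect about 80 of the next 100 flagged biopsies to lie nearest the inflammatory centroid, perhaps slightly fewer after allowing for fitting optimism.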